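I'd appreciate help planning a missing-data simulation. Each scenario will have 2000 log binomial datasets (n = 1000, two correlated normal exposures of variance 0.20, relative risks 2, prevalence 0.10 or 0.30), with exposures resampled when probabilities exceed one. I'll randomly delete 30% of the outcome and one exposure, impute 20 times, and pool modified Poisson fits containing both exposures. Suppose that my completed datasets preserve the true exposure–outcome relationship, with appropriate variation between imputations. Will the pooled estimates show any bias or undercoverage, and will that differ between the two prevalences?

Modified Poisson regression solves estimating equations that need only the mean to be correctly specified. Your log binomial model makes log risk linear in the two exposures, which is exactly the mean you will fit. Resampling exposures when probabilities exceed one changes their distribution but leaves the risk at any retained exposure value intact.

Could fitting Poisson to binary data create errors that you would then blame on imputation? It does assume a variance of p when the truth is p(1 − p), so model-based standard errors would be too large, especially at prevalence 0.30. The sandwich estimator corrects this, and it is those robust variances that enter Rubin's rules. With roughly 100 or 300 events for three coefficients, small-sample bias should be slight. The substitution therefore contributes nothing of practical importance.

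Since deletion is completely at random and your imputations preserve the relationship with appropriate variability, expect essentially unbiased pooled log relative risks, near 0.693, and coverage close to 95% at both prevalences. Twenty imputations are adequate with the usual t-based intervals. Across 2000 datasets, the Monte Carlo standard error of coverage is about 0.5 percentage points, so values from roughly 94% to 96% are unremarkable.

The prevalences will differ in precision. At 0.10, fewer events will give more scattered estimates and correspondingly wider intervals, without meaningful bias or undercoverage.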